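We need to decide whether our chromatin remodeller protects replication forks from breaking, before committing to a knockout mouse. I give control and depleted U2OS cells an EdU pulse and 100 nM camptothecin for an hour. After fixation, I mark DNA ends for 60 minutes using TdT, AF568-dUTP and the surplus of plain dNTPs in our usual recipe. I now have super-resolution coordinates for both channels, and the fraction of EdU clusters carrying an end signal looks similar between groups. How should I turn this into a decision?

Repeat the labelling before you decide. Your calculation treats a fork without dye as intact, but it could be broken and carry an invisible tail. Plain dNTPs seem to be incorporated much more quickly than the bulky dye nucleotide, and both their surplus and the short reaction work against you. With an unknown share of breaks missing, similar fractions are weak grounds for dropping the project.

1. Prepare new control and depleted cells, with and without drug, then pre-extract, fix and wash them.
2. Make the dye the majority nucleotide. Each coverslip needs around 100 µL of TdT buffer with **50 µM AF568-dUTP, only 10 µM combined dNTPs** and around 4 µL of TUNEL kit TdT.
3. Let the reaction run for **12 hours at 37 °C**, protected from light and thoroughly humidified.
4. Wash in PBS three times, block for half an hour, and only then click the EdU and add antibodies.
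5. Verify these settings on matched damaged coverslips, since their support is qualitative and the best dNTP level is unsettled. Vary that level and the time until background-corrected counts stop climbing, with the minus-TdT sample still low. Judge by cluster number before brightness.
6. Establish that the signal reflects breaks. Overlap with MRE11 or Ku should rise after an hour of 200 ng/mL neocarzinostatin, but not after four hours of 1 mM hydroxyurea, which mainly stalls forks.
7. Shuffle one channel's cluster positions within each nucleus about 20 times, and divide the real overlap count by the shuffled average. Chance gives 1. Compare each group with its own untreated cells, because other free 3′ ends put normal replication sites above chance. With your camptothecin dose, a ratio of roughly 3 or more against EdU is a loose guide.

Base the decision on whether depletion reproducibly enlarges the drug-induced rise in that ratio. Avoid quoting an absolute percentage of broken forks, because even this reaction has an unknown detection efficiency.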